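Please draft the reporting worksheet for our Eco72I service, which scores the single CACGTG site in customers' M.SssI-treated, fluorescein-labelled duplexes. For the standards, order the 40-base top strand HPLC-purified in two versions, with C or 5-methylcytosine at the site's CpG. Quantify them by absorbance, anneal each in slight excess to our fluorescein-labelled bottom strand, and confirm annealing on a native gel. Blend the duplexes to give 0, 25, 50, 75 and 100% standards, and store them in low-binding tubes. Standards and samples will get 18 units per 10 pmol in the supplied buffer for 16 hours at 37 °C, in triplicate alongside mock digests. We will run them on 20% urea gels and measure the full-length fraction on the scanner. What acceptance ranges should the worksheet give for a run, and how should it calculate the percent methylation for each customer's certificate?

Before I set ranges, my standards have to represent what customers send. M.SssI methylates the CpG on both strands, but I am methylating only the top one. My 100% standard would be hemimethylated, and the strand I actually see on the scanner would carry no methyl group.

That matters if Eco72I cuts or nicks hemimethylated sites. I don't know how fast it does so, but 18 units for 16 hours gives a slow reaction plenty of opportunity, and on a urea gel a nick in the labelled strand counts as cleavage. If that standard stayed only 60% intact, a sample with half its duplexes fully methylated would be certified at about 83%. The blends could still give a straight line with tight triplicates, so those checks would not warn me.

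My other worries are smaller. Unannealed labelled strand would mimic protection, but the excess top strand and native gel cover that in the standards. Mock digests will expose degradation during incubation, and the 0% standard will expose incomplete cutting. Customers' partly treated DNA may itself contain hemimethylated sites, so my result can only be an equivalent of full methylation.

I'll order the labelled bottom strand with 5-methylcytosine at the site's CpG and make the blends from doubly methylated and unmethylated duplexes. The worksheet will define F as full-length signal over full-length plus product, divided by the same fraction in the mock. Provisionally, a run passes with mocks at least 95% intact, F at most 0.05 for the 0% standard and at least 0.95 for the 100%, intermediate standards within five percentage points of nominal, and triplicate standard deviations within three points. Each certificate will report 100 × (F sample − F0)/(F100 − F0), with its standard deviation, as percent methylation by Eco72I protection relative to a fully methylated standard.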